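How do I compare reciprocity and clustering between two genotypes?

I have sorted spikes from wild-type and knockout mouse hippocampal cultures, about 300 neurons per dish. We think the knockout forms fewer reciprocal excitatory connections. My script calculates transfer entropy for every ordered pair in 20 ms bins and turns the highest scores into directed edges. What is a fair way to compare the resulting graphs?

Repair the edge lists first. Transfer entropy is high whenever a spike helps predict the target, including its silence. Many of your strongest edges could be anticorrelated, mostly unconnected pairs, even between excitatory neurons. A genotype difference in those would masquerade as altered wiring.

1. Simulate networks with known connections and firing like each genotype's, and use them to choose widths, lags and thresholds.
2. If timing is precise and delays vary, scan lags with roughly 1 ms bins and use each pair's cross-correlation peak. A true synapse can turn negative at the wrong lag. Combining this with the following corrections is untested, so verify it in your simulations. Otherwise, start with a one-bin lag.
3. Binarize the trains and count the four source and lagged target combinations, with 1 meaning a spike. Multiply each score by the sign of n11·n00 − n10·n01.
4. Plot unsigned score against lagged correlation, report the negative share of each dish's tail, and retain only positive pairs. Expect this step to matter most. It can give several times as many connections at equal precision, though it adds little if negatives are rare. Do not label rejected pairs inhibitory.
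5. Raise the remaining scores to the power that minimizes skewness.
6. Calculate background as the source's mean outgoing score times the target's mean incoming score, leaving out the pair itself. Regress scores on background and keep the residuals.
7. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and target's incoming residuals.
8. Check each stage by counting simulated connections inferred at fixed precision, such as 80%. Judge recovery against synapses whose target ever fired in the source's bin or the next.
9. Compare reciprocity and clustering at matched edge density, with dishes as replicates. Avoid substituting same-bin mutual information, which inflates both.

Support for this procedure comes from a narrow range of simulations. Your edges remain candidates, and unused synapses stay invisible.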